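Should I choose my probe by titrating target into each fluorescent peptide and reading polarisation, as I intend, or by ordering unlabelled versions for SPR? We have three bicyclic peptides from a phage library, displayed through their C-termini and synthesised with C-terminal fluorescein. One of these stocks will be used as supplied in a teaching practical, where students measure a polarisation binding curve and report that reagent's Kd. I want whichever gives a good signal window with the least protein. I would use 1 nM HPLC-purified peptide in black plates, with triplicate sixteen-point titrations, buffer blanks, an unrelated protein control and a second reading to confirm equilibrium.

Fluorescein sits at the C-terminus, where the phage coat protein was attached during selection, so it is in the position least likely to obstruct binding. It could still alter affinity by touching the target or changing the peptide's charge. Would that make the choice wrong? The students will report the Kd of the labelled reagent itself, so any contribution from the dye belongs in their answer. SPR on unlabelled peptides would describe molecules they will never use.

The likeliest way for a good binder to disappoint in class is that its dye keeps rotating freely in the complex, giving little change in polarisation. A small target could also limit the window. SPR would not reveal the resulting signal, whereas the proposed titration shows both its size and the protein concentration needed to obtain it.

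Could a convincing curve mislead? Free dye would compress the window, but HPLC purification makes substantial contamination unlikely, and the stocks are being compared as they will be supplied. The unrelated protein addresses general stickiness, the blanks establish background, and the second reading addresses slow equilibration. Sixteen points in triplicate should show whether each curve reaches a plateau.

What if binding is so tight that 1 nM peptide depletes the free target? That would be apparent from a midpoint near the probe concentration, so the planned data would already expose it. Likewise, a large change in fluorescein brightness on binding would appear in the intensities from which polarisation is calculated. Neither possibility justifies a separate experiment in advance.

The selection experiment uses the same reagent and the same readout as the practical, leaving little room for a probe to succeed in one and fail in the other. Go ahead with the polarisation titrations as designed, and choose the peptide that gives a clear, reproducible, saturating curve with the least protein. There is no need to order unlabelled versions.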